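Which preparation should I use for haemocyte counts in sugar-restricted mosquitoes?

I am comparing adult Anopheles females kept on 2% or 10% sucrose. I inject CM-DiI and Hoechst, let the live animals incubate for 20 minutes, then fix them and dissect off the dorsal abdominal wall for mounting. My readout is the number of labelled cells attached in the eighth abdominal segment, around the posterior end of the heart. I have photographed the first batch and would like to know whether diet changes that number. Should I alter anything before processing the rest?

Keep dissecting as you are, and use the images you already have. Set the same anatomical boundaries for every specimen, count the CM-DiI-positive cells that have a Hoechst-stained nucleus, and compare the diets with each mosquito contributing one count. Hold the staining and exposure settings constant, and score the images without knowing the diet if you can.

Dissection does cause trouble with this dye when the cells of interest lie in the thorax or first abdominal segment. Flight muscle damaged by cutting takes up CM-DiI, and its fluorescence conceals the haemocytes beside it. For those regions, you would need to count through the dorsal cuticle of the whole animal.

Your readout, however, is in segment eight, at the opposite end of the abdomen. There is no flight muscle nearby, and intact and dissected preparations give similar counts there. You would gain nothing by switching, and staying with one preparation keeps your remaining animals comparable with the first batch.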